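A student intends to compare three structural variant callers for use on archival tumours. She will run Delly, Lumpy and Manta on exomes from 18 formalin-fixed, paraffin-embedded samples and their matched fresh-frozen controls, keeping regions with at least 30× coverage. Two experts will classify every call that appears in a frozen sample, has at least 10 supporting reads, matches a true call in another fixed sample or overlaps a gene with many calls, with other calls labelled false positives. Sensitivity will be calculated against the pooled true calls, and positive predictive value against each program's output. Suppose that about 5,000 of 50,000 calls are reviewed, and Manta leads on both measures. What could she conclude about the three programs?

Let's start with the 45,000 calls nobody inspects, since any real variant there is scored as false. To land in that pile, it must be missed in the matched frozen tissue, have fewer than 10 supporting reads, and escape both recurrence rules. Now we ask what else produces such calls. Formalin damages and crosslinks DNA, embedding and storage fragment it, and end repair and amplification can turn the pieces into chimeras. Those yield precisely this pattern of weakly supported, one-off junctions confined to fixed tissue.

Some real subclonal variants will be there too. If we suppose 1% were real, that would be 450 calls, adding about one percentage point to pooled positive predictive value. It could move sensitivity more if true calls are few, but to reverse the ranking, those variants would have to favour Delly or Lumpy by enough to close Manta's lead. With frozen tissue providing a route to review even for weak calls, we have little reason to expect that unless the lead is narrow.

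Next we consider what capture and the coverage filter leave out. Most breakpoints lie outside exons, and variants missed by all three programs never enter the pooled truth set. That makes sensitivity look higher than it would against all real variants, perhaps considerably, but the denominator is shared, so the order is unchanged.

We can therefore reasonably conclude that Manta performed best of the three on these fixed-tissue exomes at the settings used, recovering more of the accepted variants with a smaller proportion of false calls. She should report sensitivity as relative to the pooled, expert-reviewed set in regions with at least 30× coverage. Since at most about 10% of all calls were accepted, she should also give Manta's actual predictive value, because even the best caller may need substantial filtering.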